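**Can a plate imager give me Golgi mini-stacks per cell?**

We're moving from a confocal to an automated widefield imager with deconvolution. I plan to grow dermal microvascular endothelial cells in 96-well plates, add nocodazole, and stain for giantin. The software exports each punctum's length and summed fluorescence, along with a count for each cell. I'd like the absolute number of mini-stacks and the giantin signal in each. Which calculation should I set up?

The usual pipeline calls every punctum one mini-stack, which fails when stacks sit together. In cultured endothelial cells, nocodazole can leave pairs among the singles, and your imager may outline a pair as one punctum. You then get too few stacks and too much giantin in each, by a factor of 1 + f when a fraction f of puncta are pairs.

Don't build in a constant, though. Pairing is known in umbilical vein cells, your cells and dosing could give a different fraction, and labs don't agree in their results. Make "per punctum" the default export and test your own plates.

1. Measure small fluorescent beads through the same optics and deconvolution to see how much length comes from blur.
2. Make a scatter plot of length against summed fluorescence, without binning. Look for a second cloud about twice as long and twice as bright.
3. Take a subset to a super-resolution or electron microscope, since that cloud could also be big single stacks. If you have just one tight cloud and it proves to be singles, your counts can stand. If you have a continuous smear, keep per-punctum values or count stacks where they are resolved.
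4. With pairs confirmed, the first thing to try is n = max(1, round(L/l)) for each punctum of length L. Calibrate the single-stack length l on this imager, taking 0.6 μm as an initial guess. Avoid the ceiling function, which would double-count about half the singles if l is near their median.
5. Add up n within each cell, and divide that cell's total punctum fluorescence by the sum.
6. Rerun with other thresholds and values of l, and compare against single-sized puncta alone. How accurate this counting is remains unknown, and false pairs depress the signal per stack.

Publish stack estimates with your measured pair fraction if they survive those tests. Otherwise, publish per punctum.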